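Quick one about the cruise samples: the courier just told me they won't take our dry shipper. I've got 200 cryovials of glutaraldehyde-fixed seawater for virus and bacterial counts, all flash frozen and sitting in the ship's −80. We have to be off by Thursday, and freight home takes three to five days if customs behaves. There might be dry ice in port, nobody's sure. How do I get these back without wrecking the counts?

Keep them at dry ice temperature or colder all the way, and leave them in the −80 until transport is confirmed. Virus counts fall quickly in fixed samples at 4 °C, and −20 °C isn't a safe substitute.

I'd work through these options today:

1. Ask why the shipper was refused. Fully drained, with nonhazardous contents, it is normally exempt from dangerous goods rules under IATA special provision A152. Another carrier may take it, or your airline may approve it as checked baggage. Check that its hold time covers delays.
2. Have the ship's agent confirm dry ice, and book a specialist such as World Courier that will replenish it during customs holds. Allow 3 to 5 kg per day in a thick foam box, so about 30 kg for a week. The box must vent and carry UN1845 and Class 9 markings, plus the net dry ice weight.
3. If neither is settled by Wednesday, arrange to leave the vials in the ship's freezer or a local university or hospital −80. A few more weeks frozen is much safer than a thaw. If that lab has a suitable cytometer, you could count them there.

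Pack the vials in prechilled cryoboxes, bagged with absorbent, with dry ice on all sides and a logger rated for −80 °C. If you have duplicates, send one set and hold the other until it arrives. Avoid a Thursday or Friday dispatch if you can borrow freezer space until Monday.

Describe them as fixed, noninfectious seawater for research, state the glutaraldehyde concentration, and send your customs broker the safety data sheet and any collection or export permits beforehand.

At home, have someone check the logger and move them straight to −80. If they arrive thawed, keep them cold and count immediately without refreezing. The bacterial counts may still be usable, but report the virus counts as minimum estimates.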